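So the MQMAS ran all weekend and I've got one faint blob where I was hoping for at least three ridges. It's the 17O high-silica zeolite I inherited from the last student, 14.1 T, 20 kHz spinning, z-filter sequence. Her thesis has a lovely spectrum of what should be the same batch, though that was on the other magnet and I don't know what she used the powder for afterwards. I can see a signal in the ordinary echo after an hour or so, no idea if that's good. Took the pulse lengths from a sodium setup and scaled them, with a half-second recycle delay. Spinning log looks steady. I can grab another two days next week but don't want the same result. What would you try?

I'd suspect the scaled pulses first, since sodium is spin 3/2 and 17O is spin 5/2. However, an hour for an echo also suggests little label or saturation, so check these before booking:

- Calibrate the RF on water, ideally enriched. At the highest safe power, start near a liquid 180° for excitation and 60° for conversion, roughly 8 and 3 µs at 60 kHz. The selective 90° is a third of the liquid value at the same low power. Optimise on an enriched solid.
- Compare echoes at 0.5, 2 and 10 seconds, because you may be saturating. Use about 1.3 times T1.
- Compare signal per scan and milligram with her data or, better, a known sample on your magnet, and ask what happened to the powder. Moisture or calcination can remove label. Ask especially about soaking, since even pure-silica frameworks swap oxygen with liquid water over hours to days at room temperature. Diffraction and 29Si spectra can look unchanged, and losing half the label means four times the scans.

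Then acquire only the first MQMAS increment. If nothing shows within an hour or two, another weekend won't help. Re-enrich the sample, or settle for a good echo with DFS enhancement.

If it shows, use rotor-synchronised 50 µs increments, provided 20 kHz covers the sites, stop when the signal decays, and add DFS or FAM conversion. Check her field and processing too, as Si-O-Si sites overlap heavily and may merge at 14.1 T or without shearing. Her magnet and parameters are your best fallback.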